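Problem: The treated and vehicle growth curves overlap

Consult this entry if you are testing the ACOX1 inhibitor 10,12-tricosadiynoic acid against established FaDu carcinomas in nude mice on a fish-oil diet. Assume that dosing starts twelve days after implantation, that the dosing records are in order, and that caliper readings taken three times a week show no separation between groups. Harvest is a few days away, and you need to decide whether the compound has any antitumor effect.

Save the tumors and count their cancer cells. In established FaDu tumors in nude mice fed fish oil, this inhibitor reduces the non-necrotic cancer cells in sections without detectably changing caliper size. Fluid and dead tissue may maintain the bulk, although the cause is unsettled.

1. Fix the tumors in 4% paraformaldehyde, embed them in paraffin and cut 5 µm sections. Tumors on this diet tear easily, so record tears by group.
2. Dewax, block endogenous peroxidase and heat in 10 mM citrate, pH 6.0.
3. Label the cancer cells with pan-keratin antibody (Dako M3515, 1:50), a peroxidase-linked secondary and fluorescent tyramide. Label nuclei with Hoechst 33342 (1:1000).
4. Scan whole sections at 20×. With treatment concealed, count non-necrotic, keratin-positive cells in QuPath.
5. Compare drug with vehicle on the same diet after the same dosing period.

If the difference follows the tearing, recut the blocks. If it persists in intact sections, confirm it at several depths. Report the counts beside the growth curves, and judge the compound on both.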